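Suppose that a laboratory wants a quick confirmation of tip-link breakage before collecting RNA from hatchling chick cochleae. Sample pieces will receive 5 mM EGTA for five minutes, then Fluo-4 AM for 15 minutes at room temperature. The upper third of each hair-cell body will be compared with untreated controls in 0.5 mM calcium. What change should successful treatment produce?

This reading combines cytosol with densely packed organelles, and a combined signal can disguise what one source is doing. Likewise, a visual neuron's summed response to flickering bars can conceal how its individual inputs differ.

Here, the apical puncta keep shining after transduction ends, probably because their dye is enclosed in organelles. They dilute the cytosolic decrease, so expect little or no change. Successfully treated tissue might be discarded as a failure.

The confirmation should instead use the lower half of the soma. Acquire whole-cell stacks, locate the puncta, and place equal-sized boxes beneath them, from mid-cell to just inside the base. Averaged over cells and divided by matched controls, fluorescence there should fall to about 0.5.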